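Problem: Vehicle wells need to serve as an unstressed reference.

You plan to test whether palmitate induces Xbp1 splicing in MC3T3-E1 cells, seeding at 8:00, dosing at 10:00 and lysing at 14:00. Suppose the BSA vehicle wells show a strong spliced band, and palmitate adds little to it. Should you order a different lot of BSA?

Your harvest falls 6 hours after plating, right around the peak of the Xbp1 splicing that passaging itself causes in MC3T3-E1 cells. It arises as they reattach and spread, even if you lift them with EDTA instead of trypsin, and returns to baseline by 24 hours. Vehicle wells reveal this background without removing it, and the reduced room for induction could make palmitate look weak. Before replacing the BSA, repeat the experiment with all wells seeded a full day before dosing.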